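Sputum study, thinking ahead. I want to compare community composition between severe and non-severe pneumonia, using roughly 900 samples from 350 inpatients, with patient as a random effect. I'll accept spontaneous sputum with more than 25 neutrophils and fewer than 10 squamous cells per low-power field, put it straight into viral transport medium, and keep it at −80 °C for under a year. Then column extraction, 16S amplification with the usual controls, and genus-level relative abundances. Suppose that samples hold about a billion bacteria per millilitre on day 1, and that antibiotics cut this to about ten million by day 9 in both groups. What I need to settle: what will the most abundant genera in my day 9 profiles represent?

The obvious reading is that the top genera on day 9 will be the bacteria whose DNA is most abundant in the sputum after treatment. What could undo that is the hundredfold fall in load. Kits, transport medium and handling add a roughly fixed amount of bacterial DNA, which takes a larger share of the reads as the real template shrinks.

Is ten million per millilitre low enough for that to matter? Extracting about 200 µL would put two million bacteria into the preparation. Even allowing for a tenfold loss through dilution in medium and incomplete recovery, I would have about 200,000 genomes. Ordinary background is, very roughly, tens to a few thousand genome equivalents per extraction. That makes it around 1% of the reads at the pessimistic end, and usually far less. To rival a genus at 10 to 20%, a contaminant would need to supply tens of thousands of genomes, which would be conspicuous in my negative controls. Loads would have to fall by roughly another hundredfold before routine background competed for the top places. It may show up among the rare genera, but those aren't what I'm asking about.

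The microscopy criteria select purulent lower-airway material with limited saliva, and under a year at −80 °C should preserve its DNA well. Both severity groups end at a similar load, so neither is more exposed to background than the other.

So the obvious reading holds. The dominant day 9 genera will represent the patients' own antibiotic-exposed sputum community, mainly organisms that persisted through treatment or arrived during the stay. They are shares of a much smaller total, so a genus going from 1% to 30% has still fallen about threefold in number. I can compare severe and non-severe cases as planned.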